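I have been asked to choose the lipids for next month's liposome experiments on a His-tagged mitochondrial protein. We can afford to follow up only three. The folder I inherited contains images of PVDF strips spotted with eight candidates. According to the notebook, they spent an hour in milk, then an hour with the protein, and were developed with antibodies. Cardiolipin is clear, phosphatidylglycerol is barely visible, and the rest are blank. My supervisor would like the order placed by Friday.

My shortlist depends on trusting those blanks, and I cannot trust them yet. The milk went on before the protein, which can weaken or abolish real binding to spotted lipids. If I discard a true ligand now, the liposome work will never recover it.

I will spot the candidates again in tenfold dilutions from 10 to 0.01 mg/mL and dry them for 30–60 minutes. Then I will mix the protein at 2 µg/mL into fresh 5% skimmed milk in PBS with 0.1% Tween 20, and put the dry strip directly into that for 1.5 hours. This should let the protein compete for head groups that milk might otherwise cover. Washing and antibody detection follow as before.

Support for the change is limited to a few lipid–protein pairs, so I will also run a pre-blocked twin with the same protein incubation time and image both together. My controls will be solvent, a nonbinding lipid, an unrelated His-tagged protein and a known binding pair. Only then will I choose three candidates for the liposomes to confirm or reject.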